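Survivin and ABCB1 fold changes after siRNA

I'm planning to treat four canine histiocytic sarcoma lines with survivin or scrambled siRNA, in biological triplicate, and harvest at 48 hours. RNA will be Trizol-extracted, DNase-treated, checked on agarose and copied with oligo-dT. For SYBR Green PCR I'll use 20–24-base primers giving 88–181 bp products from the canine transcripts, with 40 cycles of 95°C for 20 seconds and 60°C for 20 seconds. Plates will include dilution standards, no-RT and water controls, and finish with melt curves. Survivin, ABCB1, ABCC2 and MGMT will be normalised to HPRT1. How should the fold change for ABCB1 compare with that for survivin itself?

SYBR Green responds to any double-stranded DNA, so I first ask what else could produce the ABCB1 signal. Genomic DNA and primer dimers are covered by the DNase treatment, no-RT and water controls, and melt curves. A related transporter such as ABCB4 is more interesting, because an unchanged relative could dilute a real ABCB1 decrease. To matter, though, it would have to bind both primers well and contribute a sizeable share of the product. With 20–24-base primers designed from canine transcripts and annealed at 60°C, that is unlikely, and a different product would usually alter the melt curve. Nothing here suggests such a problem. If ABCB1 were absent altogether, I'd expect no amplification or late, irregular products, from which I wouldn't calculate a fold change.

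Next I consider HPRT1, since losing survivin can arrest or kill cells and might shift the reference. A modest shift could colour a small ABCB1 change, but it would multiply both normalised fold changes by the same factor, so it cannot reverse their order.

That leaves the biology. The siRNA directs cleavage of survivin mRNA, and 48 hours is ample for that. ABCB1 can respond only indirectly, after survivin protein has fallen and signalling or cell state has changed. Survivin is not an established essential activator of ABCB1 transcription, so I have no reason to expect an equal loss. If there were no connection at all, survivin would fall while ABCB1 stayed near its scrambled-control level.

I expect survivin to show the larger reduction, roughly to 0.1–0.3 of control with good transfection. ABCB1 should stay closer to 1, plausibly with a moderate decrease that varies among the four lines. Given clean controls and single melt peaks, I'd read that difference as a real difference in transcript response.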